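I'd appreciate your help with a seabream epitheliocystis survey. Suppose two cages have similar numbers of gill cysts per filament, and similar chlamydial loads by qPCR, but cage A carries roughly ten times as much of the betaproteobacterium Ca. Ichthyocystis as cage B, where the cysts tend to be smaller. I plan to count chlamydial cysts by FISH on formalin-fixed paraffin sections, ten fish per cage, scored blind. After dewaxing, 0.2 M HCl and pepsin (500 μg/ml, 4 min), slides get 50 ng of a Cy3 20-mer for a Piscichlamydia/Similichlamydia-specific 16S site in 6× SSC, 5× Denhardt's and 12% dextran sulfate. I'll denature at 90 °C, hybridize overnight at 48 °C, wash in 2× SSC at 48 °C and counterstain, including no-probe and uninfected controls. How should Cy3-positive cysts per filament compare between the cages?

The main thing that could separate your cages artificially is probe binding to Ichthyocystis. Its cysts are packed with ribosomes, and neither a no-probe slide nor an uninfected fish tests for this. Your conditions are also permissive: without formamide, 2× SSC at 48 °C is roughly 15 to 20 °C below the melting temperature of a typical 20-mer, so one or two mismatches might survive.

However, Ichthyocystis would need a nearly matching site. Chlamydiae and betaproteobacteria belong to different phyla, and a sequence specific to Piscichlamydia and Similichlamydia should differ at many positions, enough to prevent stable binding even in this wash. Denhardt's and the high salt also limit nonspecific sticking. I think miscounting is unlikely, and aligning the probe against Ichthyocystis rRNA is a quick check.

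Cyst size could matter too, because larger cysts appear in more sections and equal DNA loads need not mean equal cyst numbers. But the size difference is most simply explained by Ichthyocystis itself: roughly doubling cyst diameter gives eight times the volume, which fits cage A's higher load at a similar total count. Nothing suggests that the chlamydial cysts differ.

I would expect similar numbers of Cy3-positive cysts per filament in both cages, following the chlamydial qPCR, with no tenfold excess in A. They may be a small minority of all cysts, so score plenty of filaments. Cage A's large Ichthyocystis cysts should be counterstained but Cy3-negative, giving you a useful internal specificity check.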